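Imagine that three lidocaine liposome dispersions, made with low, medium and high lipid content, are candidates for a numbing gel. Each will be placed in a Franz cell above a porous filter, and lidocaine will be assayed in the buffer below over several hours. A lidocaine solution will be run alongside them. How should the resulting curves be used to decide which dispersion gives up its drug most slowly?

Drug must leave the vesicles and then cross the filter. As rough bookkeeping, write its arrival time as

T(f,m) = R(f) + M(m) + X(f,m),

where R belongs to formulation f, M to membrane m, and X to their particular pairing. For solution, define R and X as zero. Subtracting solution from formulation leaves R + X, so a large gap cannot establish slow release.

X can be substantial: lipid-rich quercetin vesicles release about threefold slower through nylon than PTFE despite similar solution rates. For lidocaine it needs checking.

Changing membranes with the formulation fixed cancels R. Hence run every dispersion, above all the richest, plus solution, in replicate on two fully wetted materials of equal pore size. Compare slopes, lags and retained drug, extracting each chopped membrane by 15 minutes' sonication in 1 mL ethanol without nylon filters. Subtraction exposes interference, but neither its mechanism nor any shared bias.

If results agree and retention is low, keep your usual filter. If they differ beyond scatter, take the low-retention, shorter-lag material, provided no lipid enters the receptor. If neither qualifies, test a third.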